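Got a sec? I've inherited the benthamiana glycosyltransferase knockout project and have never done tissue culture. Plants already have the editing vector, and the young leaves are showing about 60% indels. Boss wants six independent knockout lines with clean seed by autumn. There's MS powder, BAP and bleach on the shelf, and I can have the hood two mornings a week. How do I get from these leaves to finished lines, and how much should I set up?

Regenerate shoots from those leaves, genotype them, and self the knockouts. Start now, as seed takes five to six months. I'd set up 100 explants from several plants over two or three sessions, aiming to screen 60 to 80 shoots.

Make full MS with vitamins, 3% sucrose and 0.8% agar at pH 5.8, plus 1 mg/L BAP. Adding 0.1 mg/L NAA helps but isn't essential. Sterilize young infected leaves for ten minutes in 10% household bleach with a drop of Tween, rinse three times in sterile water, and plate 1 cm squares, six per dish. Grow at 25 degrees with 16 hours of light, transferring every two to three weeks. If explants bleach, shorten the sterilization.

Shoots appear in four to eight weeks. Keep slow ones too, as vigorous ones are often unedited, and label by explant so your lines are independent. Sequence every gene copy, since benthamiana often has two. Root about twelve frameshift knockouts on hormone-free half-strength MS, pot up under a lid for a week, and bag the flowers.

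Confirm the edits in seedlings and test for the vector, by RT-PCR for an RNA virus or PCR for T-DNA. If knockouts are scarce, self heterozygotes, allowing another three months for seed. Plate some untreated leaf too, for matched controls.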